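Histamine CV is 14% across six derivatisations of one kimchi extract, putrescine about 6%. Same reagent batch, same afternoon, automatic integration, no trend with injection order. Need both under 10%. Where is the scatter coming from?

Most likely histamine is being labelled inconsistently. With sulfonyl chloride reagents such as dansyl or pyrenesulfonyl, its imidazole ring reacts less readily than a primary amine, so small differences in pH, mixing or timing matter more than for putrescine.

First inject one vial six times and overlay the traces. If your label is pyrenesulfonyl, also run histamine alone against a reagent blank. It can give three widely separated peaks, so sum any you confirm, since one peak's share may vary.

- If histamine repeats within about 4%, fix the reaction. Kimchi acid can overwhelm the buffer, so neutralise the extract and confirm about pH 9.5 after buffering. Double the reagent, vortex immediately, and time heating and quenching identically.
- If it still scatters, suspect integration of a small or crowded peak. Reprocess with consistent baselines, then flatten the gradient if needed.

If six fresh preparations still exceed 10%, dilute the extract fivefold, signal permitting, or add cation exchange cleanup.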